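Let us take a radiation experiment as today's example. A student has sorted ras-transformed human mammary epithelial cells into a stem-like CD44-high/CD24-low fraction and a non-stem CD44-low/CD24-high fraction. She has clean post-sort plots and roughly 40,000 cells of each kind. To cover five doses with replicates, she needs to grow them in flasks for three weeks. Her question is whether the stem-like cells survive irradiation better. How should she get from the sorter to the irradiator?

Most of us would reach for serum-free mammosphere medium, hoping to protect stemness, and that can spoil both cultures. Attached stem-like cells in that medium produce epithelial CD44-low/CD24-high cells within two weeks, while the sorted non-stem cells die. The medium owes its reputation to suspension culture, where it enriches stem-like cells largely because the others perish.

What she should do is grow both fractions attached, with serum. That can preserve both phenotypes for about a month.

She starts by confirming that each is more than 99.5% pure. Then comes the part to write down: DMEM:F12 at 1:1, with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Penicillin/streptomycin can go in, but puromycin, at 1 µg/mL, is only for resistant lines. There is no established seeding density or splitting schedule, so she works these out from how each fraction grows.

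Every week, and on irradiation day, she stains for CD44 and CD24, setting gates with parental cells. Her stem-like culture should stay mesenchymal, with vimentin and without cytokeratin 14. If she sees epithelial islands or climbing CD24, she checks the medium before sorting again.

She also tests function on spare cells, seeding 5,000 per well in ultralow-attachment 96-well plates, then dissociating and reseeding after seven days. Stem-like cells should make spheres again, and the others only tiny clumps.

Now, the evidence is thin and laboratories disagree, so check this in your own hands. We cannot even credit serum itself, because the media differ in several ingredients. With another line, another medium or primary cells, first give both fractions 14 days in each candidate and compare survival, markers and shape.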